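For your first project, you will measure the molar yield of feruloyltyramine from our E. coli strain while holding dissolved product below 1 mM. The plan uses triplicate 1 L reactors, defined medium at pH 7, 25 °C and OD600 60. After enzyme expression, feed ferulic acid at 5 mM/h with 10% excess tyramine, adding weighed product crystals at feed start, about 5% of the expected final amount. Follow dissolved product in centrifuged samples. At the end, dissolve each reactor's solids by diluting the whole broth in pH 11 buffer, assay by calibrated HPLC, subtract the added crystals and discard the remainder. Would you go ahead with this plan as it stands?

The yield depends on recovering a product that will mostly be solid, mixed with dense cells and stuck to the vessel. Dissolving the whole broth avoids having to take a representative sample of that slurry. Feruloyltyramine has two phenolic groups, both largely ionised at pH 11, so it should dissolve with enough buffer, including that used to rinse the reactor. The added crystals contribute little uncertainty, since even a 10% error in their amount shifts the result by only about 0.5%. They could mask poor production only if the yield were far below expectation.

Crystal growth has to keep pace with the feed. At full conversion, 5 mM/h would supply 1 mM of product in twelve minutes, leaving little room for a nucleation lag. Seeding at feed start addresses that, and the crystal surface should grow as the run proceeds. Whether the concentration really stays below 1 mM is something your supernatant measurements will show, provided samples are spun promptly at the reactor temperature as usual. Any ferulic acid or tyramine lost to side reactions legitimately counts against the strain's yield.

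The remaining question is whether product from the broth behaves like the HPLC standard, since only the former meets alkali and cell material. The amide should resist hydrolysis during brief handling at pH 11 and room temperature. Phenolates can oxidise in air, and the feruloyl double bond can isomerise in light, but these are mainly concerns for samples left standing. Because the remainder is discarded, only an analytical aliquot has to survive, and only for a short time. The broth will consume some base, which ordinary pH adjustment handles.

None of these risks looks large enough to alter the design, so yes, I would go ahead. Just confirm that the diluted broth actually reaches pH 11, and promptly dilute the HPLC aliquot into acidified organic solvent so that the product stays dissolved and stable.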